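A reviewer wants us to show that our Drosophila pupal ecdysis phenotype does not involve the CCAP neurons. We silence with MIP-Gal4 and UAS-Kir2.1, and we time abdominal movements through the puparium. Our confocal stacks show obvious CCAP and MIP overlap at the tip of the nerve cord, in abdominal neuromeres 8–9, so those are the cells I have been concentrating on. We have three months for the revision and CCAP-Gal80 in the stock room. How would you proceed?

The usual move is to add CCAP-Gal80 and call all CCAP cells spared, but that line only partly blocks MIP-Gal4 in neuromeres 1–4. Those anterior cells deserve your attention first, because they initiate ecdysis, and leftover Kir2.1 there would be expected to push timing later.

They also make both bursicon subunits, and Burs-Gal80 or Pburs-Gal80 does suppress your driver in them. Begin crossing one into your silencing genotype now. Your posterior cells are mapped as bursicon-negative and should remain silenced, so also build a version carrying both the bursicon line and CCAP-Gal80. That pairing is untested.

Because the evidence favoring bursicon lines is qualitative and comes from larvae, give the reviewer pupal images. Substitute UAS-mCD8-GFP for Kir2.1 in each genotype and co-stain for CCAP. Show neuromeres 1–4 and 8–9 separately, looking for peptide without GFP, and confirm that other MIP neurons stay labeled.

Finally, report the time from pre-ecdysis onset to ecdysis onset for every version, including no-Gal80 and parental controls. Claim protection only where your images support it.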